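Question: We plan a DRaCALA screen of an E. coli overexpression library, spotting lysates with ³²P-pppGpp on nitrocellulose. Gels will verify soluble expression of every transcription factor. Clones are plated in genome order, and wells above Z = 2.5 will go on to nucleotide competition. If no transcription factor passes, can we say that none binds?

Best answer: Poor expression is the usual objection to a negative, but your gels will cover that.

I'd look instead at how one score decides who gets examined further. A gate built for obvious positives selectively excludes subtle ones. In flies, a transposon excision can abolish a protein yet leave a normal-sized PCR product, so sizing alone throws out real mutants.

Your equivalent of the normal band is a middling Z. Every lysate contains host GTP-binding proteins, and genome order scatters overexpressed ones among your factors. These probably raise the background and spread enough to obscure some selective binders, making "none binds" unsafe.

Move GTP into the discovery stage, since competition on hits alone can never recover a miss. Give the entire library one pass without competitor and one with 100 µM unlabelled GTP. Compute Z per plate within each pass, and pursue wells exceeding 2.5 in either. Check raw fractions bound too, since a narrower spread alone raises Z. Evidence for the gain is limited, so report any remaining negatives as "not detected under either condition".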